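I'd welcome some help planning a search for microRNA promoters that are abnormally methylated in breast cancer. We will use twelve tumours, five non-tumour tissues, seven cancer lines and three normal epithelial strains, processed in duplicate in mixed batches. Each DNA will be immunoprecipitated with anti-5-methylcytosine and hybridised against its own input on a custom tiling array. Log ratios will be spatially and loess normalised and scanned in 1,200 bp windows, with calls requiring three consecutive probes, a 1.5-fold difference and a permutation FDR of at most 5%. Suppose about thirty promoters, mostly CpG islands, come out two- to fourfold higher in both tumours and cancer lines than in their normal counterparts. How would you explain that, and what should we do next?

The obvious reading is cancer-associated hypermethylation of CpG island promoters, which may silence the corresponding microRNAs.

Copy number gain could mimic this, since amplified DNA yields more precipitated fragments, but hybridising each sample against its own input largely cancels that. Cell composition could also mislead, because tumours usually contain more epithelium than normal breast does. However, the same promoters differ between cancer lines and normal epithelial strains, where stroma is absent. Conversely, a culture artefact would not explain the tumours. Mixed batches make a processing effect unlikely, and at your FDR you would expect only roughly one or two false calls among thirty.

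Next, confirm the leading regions by bisulfite sequencing, which gives the methylated fraction that enrichment ratios cannot. Measure the primary and mature microRNAs by RT-qPCR, test whether decitabine restores expression in methylated lines, and check the best candidates in independent tumours.

Those experiments will establish which microRNAs are silenced. The methylation reading itself holds: these promoters are hypermethylated in breast cancer.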